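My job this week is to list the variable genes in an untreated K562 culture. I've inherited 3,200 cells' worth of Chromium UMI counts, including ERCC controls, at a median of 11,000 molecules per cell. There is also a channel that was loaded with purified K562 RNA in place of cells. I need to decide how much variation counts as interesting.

What could define noise here? The ERCCs are tempting, but in droplets they may vary much more than human transcripts do. The cells won't serve either, because even a cell line has real heterogeneity. Even a fit to raw counts from the RNA channel would mistake unequal depth for dispersion.

So I'll calculate the floor from Poisson sampling. After stripping out ERCCs, I'll sum each cell to get N_i and turn gene counts k_i into unlogged fractions X_i. Then M = Σk_i/ΣN_i and V = ΣN_i(X_i − M)²/(n − 1), with n = 3,200. My floor is V = M and my score is V/M. Simulating Poisson(N_i × M) many times gives me a cutoff at a 5% false discovery rate.

Other groups don't all see such clean behaviour, which makes the RNA channel my test. Its human genes should track V = M almost throughout, perhaps lifting slightly at the top. If only the ERCCs stand high, the floor stays put.

I'll report effect sizes too, and mention that purified RNA can't reveal uneven lysis.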